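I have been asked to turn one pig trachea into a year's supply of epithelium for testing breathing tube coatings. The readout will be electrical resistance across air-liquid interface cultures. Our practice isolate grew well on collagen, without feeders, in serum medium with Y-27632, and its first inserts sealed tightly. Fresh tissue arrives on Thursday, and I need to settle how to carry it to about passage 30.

I could end up blaming a coating for cells that would have detached anyway. Pig cells from below the trachea look healthy after long expansion in ambient oxygen, yet almost always fall apart during differentiation, when lowering oxygen comes too late. I will therefore expand at 2% O₂ from isolation, then differentiate at ambient oxygen, keeping Y-27632 throughout. The evidence is thin and tracheal cells are untested, so I will also expand some in ambient oxygen and follow resistance in untreated late-passage inserts from both stocks for at least three weeks.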